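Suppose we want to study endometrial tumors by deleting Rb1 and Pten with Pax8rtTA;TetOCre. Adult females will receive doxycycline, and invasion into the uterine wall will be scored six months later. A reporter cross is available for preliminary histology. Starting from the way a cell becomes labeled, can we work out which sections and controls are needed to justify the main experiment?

Begin with inheritance. Every tissue carries the driver and the conditional alleles, so any cell that makes enough Cre can recombine. The change is permanent and passes to its descendants. A reporter section thus records past Cre activity in that tissue alone.

Reaching six months, however, depends on the whole mouse. A uterus that is blank before treatment and labeled afterward cannot exclude recombination in an organ whose enlargement would end the experiment. We must therefore sample sites where the mutations could be harmful as well as sites of promoter expression.

The thymus is one such site. Pax8rtTA;TetOCre recombines in its epithelium without doxycycline, even when the oviduct shows no leak. When the driver activates T121, which inhibits the RB family, the thymus overgrows and nearly all mice die within about two months, probably as a result of that leak. This outcome is established for T121. Whether losing Rb1 and Pten does the same is something we must measure.

Next, derive the groups. Treated animals show drug-independent and induced recombination together, while never-treated animals show only the former. We need uterus and thymus from both. Most thymic cells are lymphocytes, so we add an epithelial co-stain. Tissue also has background fluorescence, so we include Cre-negative reporter littermates.

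Three decisions follow. If treated endometrium is unlabeled, the test has failed its positive control, and we troubleshoot and repeat. If it alone is labeled, we proceed but examine the first mutants' thymi, because floxed genes and reporters recombine at different rates. If thymic epithelium is labeled, we know that Cre acted there, but we need the real alleles to learn the consequences.

In that last case, treated and untreated mutants could both be affected and so look alike. We therefore pilot both alongside Cre-negative littermates, compare breathing and thymus weight through six months or an earlier humane endpoint, and launch the main experiment if both groups remain free of thymic disease.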